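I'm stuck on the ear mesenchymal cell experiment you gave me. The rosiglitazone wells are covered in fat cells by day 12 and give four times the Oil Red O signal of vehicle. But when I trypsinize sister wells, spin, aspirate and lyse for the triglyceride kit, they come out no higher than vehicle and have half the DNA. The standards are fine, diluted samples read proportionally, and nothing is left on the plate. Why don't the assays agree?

You're most likely aspirating the adipocytes. Lipid-filled cells from ear mesenchymal cultures can float during the spin, leaving mainly lipid-poor cells in the pellet, which would explain both the missing triglyceride and the halved DNA.

Skip the trypsin and spin. Rinse gently with PBS, scrape directly into a kit-compatible lysis buffer and homogenize. Reserve an aliquot for DNA before any heating, and mix well before sampling for triglyceride, because fat rises in lysates too. A common approach is 5% NP-40, heated twice to 80 to 100°C for a few minutes.

Adipocytes float in some cultures and pellet in others, so confirm where yours go. Harvest one well the old way and assay the pellet and the entire supernatant, including its surface film, with a medium blank. The missing triglyceride should be in the supernatant. Meanwhile, trust the Oil Red O, which matches what you see.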